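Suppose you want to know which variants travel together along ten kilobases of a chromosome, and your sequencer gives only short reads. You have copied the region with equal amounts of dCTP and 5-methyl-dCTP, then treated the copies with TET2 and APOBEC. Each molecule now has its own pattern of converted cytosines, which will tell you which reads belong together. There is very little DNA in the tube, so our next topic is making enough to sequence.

Put 5-methyl-dCTP into this PCR too. Start with 100 µM, alongside 100 µM dCTP and 200 µM of each other nucleotide, using a long-range polymerase that accepts it and reads uracil. Ordinary dNTPs seem sufficient because the pattern is already fixed, yet converted molecules this long may give almost no full-length product with them. The methylated nucleotide can make them amplify efficiently, and it pairs with G, so your patterns survive. The mechanism is unknown and the evidence is narrow, so run an ordinary reaction alongside and compare them on a gel.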